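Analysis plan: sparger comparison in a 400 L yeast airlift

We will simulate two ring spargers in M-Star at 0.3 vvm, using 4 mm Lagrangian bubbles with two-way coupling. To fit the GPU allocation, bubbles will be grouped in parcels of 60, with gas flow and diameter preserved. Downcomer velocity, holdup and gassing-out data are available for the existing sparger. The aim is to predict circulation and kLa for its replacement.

All runs will have the third-law coupling exponent, n, explicitly set to 1. A parcel of N bubbles pushes on the liquid with N^n times one bubble's force. M-Star has defaulted to 0.5, which would make our 60 bubbles push like eight and roughly halve circulation. Agreement in kLa would not exclude this error, because slower liquid retains bubbles longer and the added area sustains transfer.

Before comparing spargers, we will run the existing design with N = 1, scaling down both reference and parcel cases if necessary. Time-averaged velocity, holdup and kLa will be compared separately. We will then adopt the smallest affordable parcel, since large parcels tend to underestimate kLa under full coupling.

Each run will be screened for an unstable free surface and local gas fractions above one, although instability at n = 1 is mainly a concern in industrial vessels. If we must lower n, we will run several parcel sizes, fit mean velocity as U = U₁N^β, and report U₁ as a rough individual-bubble estimate. The final N and n will be validated together against measured velocity and holdup.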